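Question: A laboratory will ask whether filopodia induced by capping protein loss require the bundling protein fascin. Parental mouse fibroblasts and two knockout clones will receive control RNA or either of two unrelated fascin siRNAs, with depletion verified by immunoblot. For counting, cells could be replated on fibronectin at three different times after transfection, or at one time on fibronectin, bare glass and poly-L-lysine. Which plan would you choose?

Model answer: An off-target siRNA effect is the obvious objection, but the use of two unrelated siRNAs already addresses it.

More important is that this experiment tries to abolish a response, and so presumes that the assay allows the response to occur. When something else has already shut it off, removing a necessary component makes no further difference, and that component appears dispensable.

The response here is the excess of filopodia in knockout over parental cells, and the other restraint is strong adhesion, which probably acts through membrane tension. With that excess missing from the controls, fascin depletion could affect only the baseline. The laboratory might decide that fascin has no role in the induced filopodia without ever having examined any. Sampling more days after transfection would leave the restraint in place.

I would choose the second plan. Fibronectin masks the filopodia phenotype of these knockouts, which instead display dense stress fibers and enlarged focal adhesions. On glass or poly-L-lysine they form numerous filopodia, giving the siRNAs something to act against.

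The size of that increase is not established, so first measure it in control-treated cells on all three surfaces. Replate sparsely in constant serum, and confirm by time-lapse that the structures are growing filopodia. Then run every treatment on each surface, fixing gently with prewarmed 4% paraformaldehyde for 20 minutes. Judge the requirement for fascin only where control-treated knockouts clearly exceed their parental counterparts, and report which substrate that was.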